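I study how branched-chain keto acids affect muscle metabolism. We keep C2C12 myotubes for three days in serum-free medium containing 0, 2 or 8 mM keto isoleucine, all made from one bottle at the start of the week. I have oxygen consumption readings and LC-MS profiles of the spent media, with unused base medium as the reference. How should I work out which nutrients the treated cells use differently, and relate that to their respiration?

Each dose needs its own reference, especially for riboflavin. Millimolar keto isoleucine can remove much of this vitamin from fresh medium without any cells. Subtracting from base medium would credit that loss to your myotubes. Since respiration needs riboflavin-derived cofactors, a shortage could also pass for a direct keto acid effect.

Remake all three media and quantify riboflavin with a labeled internal standard, both after mixing and at the age you normally use them. Incubate cell-free wells of each beside the cultures. Estimate uptake per well as volume × (cell-free concentration − spent concentration), matching dose and time.

If riboflavin falls with dose beyond assay scatter, top it up to the control level, verify the concentration, and repeat the oxygen readings. An effect that disappears points to vitamin supply. Thiamine is a lesser concern, since it forms adducts without being appreciably depleted.

The evidence for this loss is limited and comes from CHO medium, so your cell-free wells must decide whether it applies. If riboflavin matches throughout, no remedy is needed.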